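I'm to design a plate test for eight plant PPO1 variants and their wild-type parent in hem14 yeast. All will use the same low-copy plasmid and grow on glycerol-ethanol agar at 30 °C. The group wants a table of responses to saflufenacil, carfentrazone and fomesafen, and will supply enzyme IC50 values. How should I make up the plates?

The usual fear is that yeast will bypass the plant enzyme by fermenting, but glycerol and ethanol rule that out.

What gives me pause is having three chemically different agents to accommodate. Each will have its own best conditions, and one convenient recipe would undersell those furthest from theirs. I remember that soil bacteria screened on a single carbon source can seem poor at making iron-capturing compounds simply because they need another food.

For my herbicides, acidity is what matters. At pH 6 I'd weaken saflufenacil, probably by limiting uptake, and at pH 3 I'd weaken carfentrazone. Either could fill a column with false resistance.

I'll therefore settle pH herbicide by herbicide, allowing for doses hundreds of times the IC50. My starting points are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, with controls at the same pH containing 0.5% and 0.1% DMSO respectively. Wild type goes first, in twofold steps at both pH values, and variants follow wherever it scarcely grows. Fomesafen may inhibit at neither, in which case I'll mark its column "uninformative" and request enzyme assays.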